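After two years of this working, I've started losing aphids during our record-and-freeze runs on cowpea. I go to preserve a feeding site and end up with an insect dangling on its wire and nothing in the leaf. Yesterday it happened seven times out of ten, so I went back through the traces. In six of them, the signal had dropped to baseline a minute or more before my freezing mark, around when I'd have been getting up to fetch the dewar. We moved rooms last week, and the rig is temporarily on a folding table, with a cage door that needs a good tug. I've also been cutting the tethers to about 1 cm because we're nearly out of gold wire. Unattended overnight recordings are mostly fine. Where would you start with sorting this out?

Start with vibration. Getting up or tugging the door probably jolts the table, making aphids withdraw or fall, and the short tethers stop them regaining the leaf.

1. Keep the filled dewar within reach, off the table, and leave the door ajar if noise allows.
2. Move the rig to a solid bench, or a paving slab on rubber pads.
3. Return to your old tether length, or 2 to 3 cm with slack, even if you wire fewer aphids.
4. Check for the feeding waveform immediately before freezing.

To confirm, record a few feeding aphids while you stand up, walk away and open the door, a minute apart, and see which action kills the signal. If losses persist, tape the leaf to a support, since cowpea leaf movements can take up the slack.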